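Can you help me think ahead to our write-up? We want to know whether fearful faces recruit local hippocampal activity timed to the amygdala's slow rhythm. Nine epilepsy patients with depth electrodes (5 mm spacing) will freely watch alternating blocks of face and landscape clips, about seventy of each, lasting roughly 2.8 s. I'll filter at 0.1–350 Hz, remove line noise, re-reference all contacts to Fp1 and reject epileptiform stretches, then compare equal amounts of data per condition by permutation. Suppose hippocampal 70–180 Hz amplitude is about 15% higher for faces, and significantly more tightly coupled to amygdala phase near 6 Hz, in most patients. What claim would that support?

Fp1 sits just above the eye, so that reference writes ocular and forehead muscle activity into every depth channel. Saccadic spikes and frowning reach 70–180 Hz, where hippocampal signals are tiny, and faces change both gaze and expression. That could readily produce a 15% increase. The same reference puts slower eye deflections into your amygdala phase, creating coupling that survives permutation and recurs across patients.

As analysed, the result wouldn't support local hippocampal recruitment or amygdala timing. Re-reference to adjacent bipolar pairs within each structure, which cancels Fp1, and check saccade-locked activity. If both effects persist and are focal, you can claim that face clips increase hippocampal activity coupled to amygdala theta.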